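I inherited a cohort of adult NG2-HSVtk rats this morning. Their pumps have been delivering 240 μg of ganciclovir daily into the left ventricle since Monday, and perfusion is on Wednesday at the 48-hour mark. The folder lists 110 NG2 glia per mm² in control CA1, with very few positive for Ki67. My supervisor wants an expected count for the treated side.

A quick estimate from Ki67 would leave far too many cells alive. As glia die, their neighbors divide to replace them and become drug-sensitive themselves, apparently consuming nearly the whole pool. I should therefore expect about 85% loss by Tuesday and over 99% by Wednesday, without splitting the difference with the resting rate. Control density times surviving fraction gives less than 110 × 0.01, so I will predict about one cell per mm² or fewer. Other groups report mixed outcomes, so I will verify this with NG2/Olig2 double staining.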